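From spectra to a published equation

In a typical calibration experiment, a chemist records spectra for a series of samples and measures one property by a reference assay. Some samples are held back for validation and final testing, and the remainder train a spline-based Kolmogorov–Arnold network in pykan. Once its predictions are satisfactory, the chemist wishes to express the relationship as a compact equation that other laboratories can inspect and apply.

Such equations arise from a second round of fitting, in which each spline is exchanged for an elementary function. Minute floating-point differences can apparently redirect this process. Consequently, the customary single conversion per seed conceals variation: an unchanged run may deliver a good equation today and an unusable one tomorrow.

Measure that variation directly. Use about ten seeds, with roughly six identical repeats for at least three, among them the worst and the one to be reported. Refresh the cached activations with all calibration samples before each conversion, follow it with about 200 unpenalised refitting steps, and archive the result. Confirm that the networks themselves repeat.

Next compare equation outputs e and network outputs n on validation samples, using fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))². Scores below approximately 0.5 mark failures, although this boundary is weakly supported and passing equations still need checking against the assay. Settle on one before testing, and report its coefficients, both kinds of spread and the failure count.

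Training directly in a Chebyshev, power or Gaussian radial basis avoids the second fit entirely.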